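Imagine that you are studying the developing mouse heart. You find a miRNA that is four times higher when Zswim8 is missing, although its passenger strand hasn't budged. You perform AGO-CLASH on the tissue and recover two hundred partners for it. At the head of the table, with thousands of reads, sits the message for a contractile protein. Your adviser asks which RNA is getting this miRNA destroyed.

A quick answer would name the contractile message, and it would confuse being captured often with causing destruction. Plentiful RNAs that ligate well give lots of chimeras. A trigger usually has to grip the miRNA's far end and change Argonaute's shape, and it might sit anywhere in your table.

So give every peak about ten more nucleotides upstream, predict the pairing, and ask some questions. Is the site in a UTR or a noncoding RNA? Is the seed match perfect? Are there at most seven consecutive mismatches after it? Do six or more of the miRNA's last thirteen bases pair in a row? Is vertebrate phyloP positive for both the seed match and that distal match?

If every answer is yes, calculate the binding energy using just the miRNA's 3′ region. That is your ranking, with the most negative on top. Knock down the first three, and confirm any hit by deleting its site.

Labs have had mixed success here, so see whether your ranking recovers a known trigger, such as Cyrano for miR-7.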